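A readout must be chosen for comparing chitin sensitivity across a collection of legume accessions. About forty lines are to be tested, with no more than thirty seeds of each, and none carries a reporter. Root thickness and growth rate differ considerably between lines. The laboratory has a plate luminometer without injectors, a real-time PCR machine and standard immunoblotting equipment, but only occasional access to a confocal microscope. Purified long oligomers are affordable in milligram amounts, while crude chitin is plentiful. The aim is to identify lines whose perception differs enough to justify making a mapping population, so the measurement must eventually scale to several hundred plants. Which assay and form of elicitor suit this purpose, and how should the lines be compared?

I would measure the reactive oxygen burst from root segments in the luminometer, using purified chitooctaose. It is cheap, needs no reporter and scales to hundreds of plants. Crude chitin releases an uncertain dose and may carry other elicitors, whereas one milligram of chitooctaose supplies about 3,000 wells of 200 µL at 1 µM.

Cut 5 mm segments from the same zone of young roots, matching developmental stage across lines, and rest them overnight in water in white plates. Replace the water with about 20 µM L-012 and 10 µg/mL horseradish peroxidase, record a baseline, add elicitor by multichannel and read for 40 minutes. Injectors are unnecessary if you start only as many wells as you can read each minute.

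Compare lines by the dose giving half their own maximum response, because raw counts also reflect root size and peroxide production. Pilot the range on a few lines, then try mock and tenfold steps from 1 nM to 10 µM, integrating the signal above mock. Use about twelve seedlings per line over three days, with segments randomised across doses and a reference line on every plate. Treat the plant as the replicate and day as a block. Include flg22 where it works in your species, since a line weak to both elicitors probably has a general burst defect.

Retest the extremes with the remaining seed, keeping some for crossing, and confirm them by MAPK immunoblot at 10 minutes or marker gene qPCR at an hour. Both are too laborious as a first screen, although qPCR is the best fallback if the burst is weak. Check that the primers work in each accession.

Root chitinases can cut chitooctaose into weaker fragments within minutes, as in Medicago, so a line with thicker roots or more enzyme may only appear less sensitive. In the retest, run the dose series with and without the chitinase inhibitor acetazolamide at 1 mM, added 30 minutes beforehand and kept in during exposure. Match solvent and pH, and check that it leaves the flg22 burst unchanged. Protection is partial and may vary between species, but a gap that closes suggests degradation rather than perception.

Choose parents with a reproducible shift, ideally tenfold, and little overlap between individuals. Score their progeny by the ratio of responses at a discriminating dose and a saturating one. Sampling lateral roots keeps each plant alive for seed, and F3 families provide replication if single plants prove noisy.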